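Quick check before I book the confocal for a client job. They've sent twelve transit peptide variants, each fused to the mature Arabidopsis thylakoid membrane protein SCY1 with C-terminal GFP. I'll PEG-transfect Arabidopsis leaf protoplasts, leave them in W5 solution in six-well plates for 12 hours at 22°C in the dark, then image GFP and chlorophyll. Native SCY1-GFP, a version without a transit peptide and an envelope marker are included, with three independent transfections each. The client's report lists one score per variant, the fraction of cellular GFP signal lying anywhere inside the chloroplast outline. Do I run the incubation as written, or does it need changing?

The step most open to challenge is twelve hours in darkness, since SCY1 is a thylakoid protein and light supports both chloroplast ATP production and the thylakoid proton gradient. What matters, however, is which stage of its journey the client is scoring. Transit peptides govern import across the envelope, which needs ATP but not a thylakoid gradient, and dark-held protoplasts still supply ATP through respiration. Even if thylakoid insertion were slower, GFP in the stroma would fall inside the same outline as GFP in the thylakoids. Adding light would therefore address something this score does not measure.

The timing is also reasonable. Twelve hours at 22°C normally allows expression, import and GFP maturation, while a longer incubation invites overaccumulation and declining cell health. W5 is a standard overnight medium, and six-well plates allow a shallow, adequately aerated suspension. Variants may express at different levels, but a fraction of cellular signal removes much of that variation, and three independent transfections will show how reproducible the remainder is.

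A hydrophobic precursor could stick at the chloroplast surface or aggregate in the cytosol. The construct without a transit peptide shows how much apparent chloroplast signal arises without targeting, and the envelope marker shows what a rim looks like. Confocal imaging cannot prove translocation for every molecule at that rim, but the report claims only location within an outline. Chlorophyll bleeding into the GFP channel is handled by ordinary emission settings, and native SCY1-GFP supplies the positive reference under identical conditions. None of these points calls for a different incubation.

Run the incubation as written, for 12 hours in W5 at 22°C in the dark, and book the confocal. I am confident that these conditions and the existing controls suit the score the client has requested.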